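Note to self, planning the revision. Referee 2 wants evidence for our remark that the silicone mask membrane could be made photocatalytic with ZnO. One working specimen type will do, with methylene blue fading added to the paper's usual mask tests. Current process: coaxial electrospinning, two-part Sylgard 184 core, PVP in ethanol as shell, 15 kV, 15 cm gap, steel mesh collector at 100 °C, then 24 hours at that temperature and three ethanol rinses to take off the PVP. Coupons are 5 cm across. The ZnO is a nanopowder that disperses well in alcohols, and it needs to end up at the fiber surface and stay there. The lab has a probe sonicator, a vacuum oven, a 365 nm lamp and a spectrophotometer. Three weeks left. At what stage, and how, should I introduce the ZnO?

You could mix the ZnO into the Sylgard, which would hold it well, but silicone readily wets oxide and would probably bury most of it away from the dye. Raising the loading to compensate would thicken the core and force you to retune the spinning.

The ethanol shell looks more natural, since the powder disperses there. But that shell dries quickly, trapping particles throughout the PVP, and you then dissolve it. Only particles touching the core have a chance to bond, so you risk rinsing most of the ZnO away. More powder would improve contact but invite clogging, while a thinner shell would be less able to contain the liquid core. With three weeks left, I wouldn't disturb a working jet.

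Dipping the finished membrane puts ZnO in the right place, but after 24 hours at 100 °C the silicone has little tack to hold it. Stripping the PVP earlier would preserve tack at the risk of collapsing the fibers. A thin second coat of silicone avoids that conflict, because the cured fibers supply the strength. If that coat is too fresh or thick it can engulf particles and close pores, so you want it very dilute and just past gelation.

I would therefore add the ZnO after the full cure and all three rinses. Hold the dried coupons in frames, mist them lightly with about 1% mixed Sylgard in hexane, and warm them at about 60 °C until the coat is tacky but no longer flows. Apply probe-sonicated ZnO at about 1% in ethanol, dry, and finish curing at 100 °C. These are starting values, and I am moderately confident that they will give you a working specimen.

Rinse the coupons to constant mass before the dye and mask tests, so that loose powder cannot supply the result. Measure fading at 365 nm against both a coated coupon kept dark and an illuminated ZnO-free coupon, since adsorption and direct bleaching also remove color.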